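A drug's effect is the sum of all its actions, although we tend to name it after just one.

In mouse heart cells, ranolazine inhibits the late sodium current, which ought to shorten each electrical impulse. Instead the impulse lengthens, probably through other, unidentified currents. A more selective blocker, eleclazine, produces the expected shortening.

In sleep studies, ivermectin switches off neurons that carry an introduced channel. High doses also reduce sleep in mice with no working channel. Unless those mice are tested too, the neurons get credit for the drug's own effect.

Both drugs do their advertised job, and both still mislead.

**Exercise**

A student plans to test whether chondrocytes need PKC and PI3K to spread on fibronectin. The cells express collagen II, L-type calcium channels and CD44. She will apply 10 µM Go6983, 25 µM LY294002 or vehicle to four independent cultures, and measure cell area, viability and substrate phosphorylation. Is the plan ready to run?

**Solution**

Each pathway gets only one probe, so anything else that probe does to the outcome will be booked to the pathway. Reduced phosphorylation, like ranolazine's confirmed sodium block, shows only that the intended target was hit. And as ivermectin has another way to alter sleep, these drugs may have another way to alter spreading: both reportedly affect L-type channels. Whether spreading needs those channels must be checked, but if it does, she could report two required kinases where there are none.

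The plan is not ready, because a common off-target would pass all her controls. She should add:

- Unrelated inhibitors, such as a PKC pseudosubstrate and wortmannin at up to 1 µM. Wortmannin decays, so she must replenish it and check phospho-Akt.
- PMA alone, to ask whether PKC activation is sufficient, remembering that it misses atypical isoforms.
- Nifedipine and diltiazem, titrated separately, to see whether channel blockade mimics the original drugs.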